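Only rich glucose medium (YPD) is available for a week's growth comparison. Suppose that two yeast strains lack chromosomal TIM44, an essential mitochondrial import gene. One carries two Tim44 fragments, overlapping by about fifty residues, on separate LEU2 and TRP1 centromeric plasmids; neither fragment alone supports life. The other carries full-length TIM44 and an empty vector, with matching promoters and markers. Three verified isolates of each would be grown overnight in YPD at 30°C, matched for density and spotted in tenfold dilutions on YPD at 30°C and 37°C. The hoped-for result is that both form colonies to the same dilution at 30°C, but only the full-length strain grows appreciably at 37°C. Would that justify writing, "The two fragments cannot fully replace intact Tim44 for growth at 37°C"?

The first thing to consider is that YPD selects for neither marker, so plasmids can be lost. In your fragment strain, though, each plasmid supplies something essential, and cells that lose either one stop contributing to growth. The control must likewise keep its TIM44 plasmid. Needing two plasmids costs the fragment strain a little more, but centromeric plasmids are typically lost at only a few percent per division or less. That is far too little to erase growth across tenfold dilutions, and your 30°C plate would reveal a large difference in viable cells spotted.

The control can lose its empty vector, which also carries a nutritional marker, so the strains may not stay perfectly matched. However, YPD supplies leucine and tryptophan, and any handicap from losing a marker would fall on the control. It would not explain why the strain that keeps both markers fails.

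The overlap deserves a closer look, because fifty shared residues can mean about 150 base pairs of identical DNA. Yeast could recombine the two plasmids there and rebuild intact TIM44. That would matter for a claim that the fragments are sufficient for life. For your sentence, though, a restored gene would promote growth at 37°C and so hide the defect. Rare recombinants might appear as scattered colonies in the densest spots, but they would not create the failure you hope to see.

Heat could also destabilise the fragments, weaken their association or reduce their import, leaving too little functional protein. Matching promoters does not exclude these possibilities, but each is a way for the fragments to fall short of intact Tim44, and your sentence specifies no mechanism. Nor does glucose make Tim44 dispensable, since mitochondrial protein import is essential even during fermentation. An unrelated temperature-sensitive mutation is an unlikely explanation if all three verified isolates agree, and the full-length strain would show that the background tolerates 37°C.

So yes, if you obtain that pattern consistently across the isolates, it would justify the sentence as written for these constructs. Go ahead with the comparison on YPD as planned.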